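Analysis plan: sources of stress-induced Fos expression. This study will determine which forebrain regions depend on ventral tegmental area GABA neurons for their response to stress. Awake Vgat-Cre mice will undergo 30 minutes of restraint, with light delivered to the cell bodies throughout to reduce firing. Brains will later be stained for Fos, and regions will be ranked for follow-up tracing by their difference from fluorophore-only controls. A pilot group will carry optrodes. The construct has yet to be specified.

Fos reflects activity accumulated over the whole restraint period, so the ranking requires inhibition that persists to the end. We will therefore use eNpHR3.0 with continuous 532 nm light at about 10 mW, which can suppress these neurons for 30 minutes. The large currents of eArch3.0 do not justify choosing it, since its effect can subside within a minute and make dependent regions look independent.

Because this choice has modest support and results vary between laboratories, persistence will be checked before the main cohort begins. Pilot units will qualify if their decrease during one-second pulses, separated by ten seconds, exceeds 95% of shuffled differences. They will then be recorded under full-session light. Remaining activity will equal 100 × firing during illuminated restraint / firing during unilluminated restraint, in five-second bins for the first minute and one-minute bins subsequently.

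We will proceed if bins fall below 100% in Bonferroni-corrected one-sample tests and late suppression resembles early suppression. Regional Fos counts will then be compared with identically illuminated controls, treating each mouse as one observation. Unchanged regions will be interpreted cautiously, as some firing may remain.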